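An atomic force microscopist naturally assumes that the best-matching template reveals a molecule's shape. But the image is scanned line by line while the molecule jiggles. Motionless templates can explain the ragged outline only by choosing wrong shapes and exaggerated tilts.

A simulator fitting a free energy curve may likewise fix the noise at the measured sampling error. Other discrepancies then have nowhere to go, so the curve wriggles to follow them. In each case, forbidding one thing corrupts another.

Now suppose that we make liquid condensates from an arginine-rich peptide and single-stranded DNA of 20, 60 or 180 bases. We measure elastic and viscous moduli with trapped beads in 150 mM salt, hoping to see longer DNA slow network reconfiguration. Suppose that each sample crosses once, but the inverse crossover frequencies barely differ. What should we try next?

Ask what we have forbidden. By reading a time from the crossing, we allowed only one relaxation, so any other must distort that time. Fast conformational motion is our jiggle, or our unbudgeted noise. The algebra of two modes shows that when the fast viscosity tops about a quarter of the slow, the crossing mostly reports the fast motion. The networks might differ severalfold without our seeing it.

So before ordering longer DNA, refit the data. Fit both moduli at once to two Maxwell components, from several starting guesses, and check that two outperform one. Then compare the slower times, measuring lower frequencies if they are poorly constrained.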